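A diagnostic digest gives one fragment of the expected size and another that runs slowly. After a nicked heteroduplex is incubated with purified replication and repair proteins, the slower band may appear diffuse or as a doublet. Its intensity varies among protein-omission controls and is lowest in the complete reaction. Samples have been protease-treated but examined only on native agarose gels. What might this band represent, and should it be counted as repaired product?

It is most likely a fragment carrying a flap from strand displacement, and I wouldn't count it as repaired. Pol delta can displace the nicked strand past the mismatch and restore the site without excision, slowing only the fragment with the flap. Exo1 or Rad27 gives mature product instead, which fits the complete reaction.

The band should need polymerase and be strong without both nuclease and Msh2-Msh6. With yeast proteins, Msh2-Msh6 suppresses displacement by binding PCNA, so omitting only the nuclease can give almost no cut product. Adding excess PCNA should bring it back.

Also compare it with singly cut and uncut substrate. A sharp band at full linear length is probably DNA that resisted the diagnostic enzyme because the mismatch remains. Excision gaps can also give a diffuse band or doublet, but should accumulate without polymerase and diminish without the nuclease. Next I'd consider partial digestion. Residual bound protein is less likely after protease treatment.

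The quickest test is to clean up one sample and split it. Redigest one portion with fresh enzyme alongside a homoduplex control. Fill in another with T4 DNA polymerase and dNTPs before digesting, and treat a third with mung bean nuclease. Resolution by redigestion alone means incomplete cutting, resolution after filling indicates gaps, and nuclease sensitivity supports gaps or flaps. If it remains ambiguous, run an alkaline gel and probe each strand separately.

Meanwhile, report total cut DNA and mature product separately as fractions of total lane DNA. Score mature product from the normal-sized form of the affected fragment, since displacement also yields its partner. Single-stranded regions stain weakly, so treat those percentages as approximate.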